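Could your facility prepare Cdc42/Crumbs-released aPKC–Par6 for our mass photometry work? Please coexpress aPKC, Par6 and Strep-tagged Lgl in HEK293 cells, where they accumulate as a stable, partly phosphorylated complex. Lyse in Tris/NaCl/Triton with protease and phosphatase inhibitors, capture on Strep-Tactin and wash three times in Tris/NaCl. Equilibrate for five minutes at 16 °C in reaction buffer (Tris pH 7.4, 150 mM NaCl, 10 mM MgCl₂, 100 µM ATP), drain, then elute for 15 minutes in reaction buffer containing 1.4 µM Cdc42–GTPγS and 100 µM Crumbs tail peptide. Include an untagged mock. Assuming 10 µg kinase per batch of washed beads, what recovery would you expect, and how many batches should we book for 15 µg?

The kinase reaches the beads only through its hold on Strep-tagged Lgl. Your assumed 10 µg already allows for losses during lysis and washing, and the untagged mock covers nonspecific capture, so the uncertainty lies in the two incubations that follow.

What happens during equilibration? An enzyme bound to its partly phosphorylated substrate receives magnesium and ATP. Completing Lgl phosphorylation weakens that association, and no encounter between separate molecules is needed, so five minutes at 16 °C could be enough. Any aPKC–Par6 released then goes out with the drain, before Cdc42 or Crumbs arrives.

Does stability in cells, where ATP is plentiful, rule this out? It might reflect a truly stalled complex that needs those partners for release. But it could also reflect continual phosphorylation, dephosphorylation and rebinding. Washed beads lack the phosphatases to sustain that cycle, and surviving washes without ATP says nothing about surviving with it. The mock would not reveal the loss either.

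As written, recovery could therefore be anywhere from most of the 10 µg to almost none, and extra batches would simply repeat any loss. Leaving ATP out of the equilibration costs nothing. Supplied together with Cdc42 and Crumbs, it drives release into the fraction we collect, although that would not show that the two partners caused the release.

How much would then come off? Some kinase will stay bound and some will remain in the liquid between the beads. Two batches would need 75% recovery, which is optimistic. I would budget on about half, or 5 µg of kinase per batch, as a planning assumption only. Three batches would then just reach the target, while four would tolerate recovery down to about 38%.

Book four batches, with ATP added only at elution, and have us quantify aPKC in the first eluate against gel standards, since Cdc42 and peptide would inflate a total protein reading. At 5 µg or more we can drop the fourth batch, and below 3.75 µg we would increase the booking proportionally.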